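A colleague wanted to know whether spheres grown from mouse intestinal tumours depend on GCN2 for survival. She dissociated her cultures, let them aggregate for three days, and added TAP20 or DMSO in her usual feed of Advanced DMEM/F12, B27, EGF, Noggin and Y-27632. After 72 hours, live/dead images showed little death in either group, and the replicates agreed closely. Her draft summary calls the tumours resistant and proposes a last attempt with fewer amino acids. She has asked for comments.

Repeat the experiment with and without Y-27632 before changing any nutrients. This ROCK inhibitor is in the feed to keep cells alive, and it can abolish the core death that GCN2 inhibition otherwise causes within three days. Every replicate contained it, so their agreement offers no reassurance. A leaner feed would still contain it, and compact spheres already starve their own centres in rich medium.

Form the spheres over three days as before, then wash out the supplement. Divide each culture into vehicle, TAP20, vehicle plus Y-27632, and TAP20 plus Y-27632. Make sure that withdrawal alone is tolerated and that size and compaction match. Genotype Trp53, the mouse counterpart of TP53, because killing appears to need functional p53, and run responsive wild-type spheroids alongside.

Stain at 72 hours. For core and rim separately, calculate dead-cell signal as integrated density − (object area × mean background). Compare each drug group with its matching vehicle. Extra death that appears only after withdrawal indicates masking. Confirm that it is apoptosis with cleaved caspase-3.

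If nothing dies, check that TAP20 prevents ATF4 induction during starvation. Survival in restricted glutamine cannot settle the matter, since labs disagree on whether GCN2 inhibition kills or protects such cells. Any exploratory attempt needs a starved vehicle group and confirmation by knockdown. Measure growth separately, also with a knockdown check, because GCN2 can support proliferation without ATF4 and inhibitors differ in their effects on it.

The evidence for masking is thin and comes from human colon cultures, and results elsewhere are mixed. The four groups will show whether it applies to these mouse tumours. No washout time is established, so record the one used. Meanwhile, the summary should read, “No killing detected in the presence of Y-27632; sensitivity undetermined.”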